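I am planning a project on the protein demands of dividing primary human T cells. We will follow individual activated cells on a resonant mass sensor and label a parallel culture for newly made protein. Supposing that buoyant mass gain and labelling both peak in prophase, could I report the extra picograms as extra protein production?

Agreement would not establish that. In ATCC L1210 lymphoblasts both signals rise, yet the swelling inhibitor EIPA removes the extra mass gain without changing translation.

Run both of your assays with and without 10 µM EIPA, starting 1–4 hours before mitosis and keeping it present. Verify that swelling is suppressed and G2 growth continues normally. If the peak persists, biosynthesis gains support. If peak and labelling both drop, leave the cause open. If the peak goes while labelling holds, report an EIPA-sensitive, probably swelling-related gain, with translation as its own result.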